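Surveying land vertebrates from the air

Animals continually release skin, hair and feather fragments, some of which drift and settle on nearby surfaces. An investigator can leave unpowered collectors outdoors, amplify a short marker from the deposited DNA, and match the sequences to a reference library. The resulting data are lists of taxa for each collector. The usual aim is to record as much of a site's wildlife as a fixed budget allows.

The most consequential decision is the pairing of collector and extraction kit. Tacky surfaces seem the natural choice, yet retaining particles does not guarantee usable DNA. Adhesive PCR plate seals give products of many lengths, and changing the kit, primers or lysis time, or removing inhibitors, is unlikely to help. Extracts already made from seals should be amplified and inspected on a gel before library preparation.

The preferred starting point is dry sterile cotton gauze with DNeasy Blood & Tissue. Paraffin gauze at best recovers about half as many taxa. Cotton itself loses most of its advantage with Zymo Quick-DNA and fares worse with bead-beating kits.

1. Fix cotton squares, about 7.5 cm per side, to decontaminated steel rings, open to falling and windblown particles.
2. Suspend them from branches for two days, preferably more than twelve per site. Freeze them at −20°C on retrieval.
3. Extract each square whole to minimise handling, with one hour of lysis and no bead beating.
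4. Elute twice with 50 µL, allowing five minutes of incubation before the first spin.
5. Amplify with a general vertebrate primer pair and, separately, a mammal pair plus human blocker. Each finds taxa the other misses. Begin at 40 cycles, adjust until bands are clean and correctly sized, and pool triplicate reactions for sequencing.
6. Tally wild taxa per collector and plot accumulation curves, increasing effort while they rise. List domestic animals separately, since poor workflows also detect them. Total DNA concentration is not a measure of success, and a missed species is not necessarily absent.

These recommendations rest on limited evidence. Collector area and mounting may explain part of cotton's advantage, interference by paraffin is unproven, and the species yield of seals is unknown. For other climates, powered samplers, non-vertebrate targets or solvent extraction, first expose collectors of equal size together and allocate extraction methods randomly.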